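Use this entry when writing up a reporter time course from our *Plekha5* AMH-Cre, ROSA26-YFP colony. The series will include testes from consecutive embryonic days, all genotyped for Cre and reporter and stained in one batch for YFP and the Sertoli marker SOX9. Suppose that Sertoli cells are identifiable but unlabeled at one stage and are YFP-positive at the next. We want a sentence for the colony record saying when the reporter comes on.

Onset cannot be dated when the youngest sample is already labeled. That is a real risk with this driver, which on a mixed C57BL/6–129 background labels essentially all Sertoli cells by embryonic day 12.5, before the protein from floxed *Nr5a1* is lost. This series includes an earlier negative stage, so the ordinary reading holds.

1. **Use our own sections for the dates.** Results differ between labs, and checking the local colony is exactly what this time course does.
2. **Record the last negative stage.** Its Sertoli cells are visible, and the positive sections in the same batch show that the YFP stain worked. This supplies the lower bound.
3. **Record the first stage with any labeling.** Partial labeling counts, because it shows that Cre has acted. This supplies the upper bound.
4. **Name the reporter as the thing measured.** Target excision and protein loss are separate events.
5. **Enter the interval.** No younger litters are required. Write that YFP labeling of Sertoli cells begins between those two stages in our colony.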